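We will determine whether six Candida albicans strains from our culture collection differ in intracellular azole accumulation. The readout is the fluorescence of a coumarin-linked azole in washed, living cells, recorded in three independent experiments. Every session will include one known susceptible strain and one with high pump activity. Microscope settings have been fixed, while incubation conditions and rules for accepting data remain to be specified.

A hasty result could call a strain resistant when it had simply never loaded, or call it a strong accumulator after the drug had injured it. The first error comes from copying rhodamine 6G conditions, since PBS with or without glucose can leave susceptible cells unlabeled by this probe.

We will therefore analyze only cells labeled in YPAD. Overnight cultures will be diluted 1:50, shaken for two hours at 30 °C, and dosed without changing the medium. PBS will serve solely for final washes and mounting. Starting from 1 µM for two hours, a pilot will establish the minimum dose giving clear staining of the susceptible control. Sessions lacking that staining will be excluded.

To prevent the second error, the endpoint will precede any divergence between time courses of the potent and weaker enantiomers. Extended exposure can enhance uptake, though membrane permeabilization is only the presumed reason.

The outcome will be each image's mean cellular fluorescence minus its mean background, averaged over experiments. Claims about efflux will require a separate rhodamine assay, and claims about resistance will require minimum inhibitory concentrations.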